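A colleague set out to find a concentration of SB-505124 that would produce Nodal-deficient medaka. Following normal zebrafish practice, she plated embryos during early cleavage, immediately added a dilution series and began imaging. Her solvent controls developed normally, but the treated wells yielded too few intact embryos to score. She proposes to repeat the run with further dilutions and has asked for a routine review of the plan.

The repeat should change the starting stage first. Every treated well shared a cleavage-stage start, which zebrafish tolerate but which causes medaka to disintegrate. Further dilution leaves that problem untested and could lead her to dismiss a useful drug.

She should rear the eggs at 28 °C, chorions intact, and withhold the compound until morphology confirms the blastula stage, approximately 6–8 hours after fertilization. Before gastrulation, she should transfer them into 7.5 µM inhibitor, made with 7.5 µL of 10 mM stock in 10 mL of medium. Exposure should continue while she images every 5 minutes from about hour 8 to hour 45. Success means embryos that stay whole yet lose somites, develop severe central nervous system defects and commonly show cyclopia. Disintegration should never be scored as a strong Nodal phenotype.

Experience with this condition is confined to one laboratory and strain. To confirm it in her fish, she can test a few concentrations at each of several stages, retaining solvent controls and assessing survival and defects independently.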